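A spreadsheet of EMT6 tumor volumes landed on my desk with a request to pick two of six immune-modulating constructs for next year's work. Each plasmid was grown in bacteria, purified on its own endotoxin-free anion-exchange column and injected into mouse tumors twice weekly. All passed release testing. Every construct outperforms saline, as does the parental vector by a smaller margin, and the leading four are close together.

Can I rank inserts from these curves? The active parental vector makes me doubt it. Column preps may retain immune-stimulating material even when endotoxin is undetectable. If the amount differs between preps, I could be ranking their impurities, and subtracting one shared "CpG effect" would not help.

I'll call the shortlist provisional and have all seven plasmids cleaned alike with endotoxin-free solutions. The DNA goes to 0.8 mg/ml in TE, with pH 5.2 sodium acetate added to 0.3 M. Then come three cycles of vortexing with 0.03 volumes of TE-equilibrated Triton X-114, icing for 15 minutes, warming for ten at 37°C and spinning unrefrigerated (400 × g, two minutes), always saving the upper layer. Precipitation with 0.7 volumes of isopropanol, a cold 70% ethanol wash and redissolving in TE finish the job.

This artifact is not widely documented, so I'll first test saline against extracted and unextracted portions of the parental prep, equal in dose and supercoiling. Only a delay that survives would send me toward DNA sensing. My final picks will come from fresh growth curves against extracted parental vector.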